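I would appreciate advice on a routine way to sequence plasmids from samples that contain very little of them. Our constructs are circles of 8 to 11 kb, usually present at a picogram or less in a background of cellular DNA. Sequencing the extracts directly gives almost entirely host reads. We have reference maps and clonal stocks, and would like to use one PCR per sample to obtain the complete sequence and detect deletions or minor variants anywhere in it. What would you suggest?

I suggest overlapping full-circle PCR. The familiar outward-facing design leaves a blind spot of about 50 bases, where you sequence only your oligos. Turning the primers inward seems hopeless because short amplicons normally dominate. PrimeSTAR GXL nevertheless makes a long product too, at only slightly lower efficiency than with outward primers. Its length equals the circle plus the short amplicon, so each primer site occurs once as a terminal oligo and once internally.

First, design a facing pair in unique sequence. Put the 5′ ends about 130 bp apart, leaving around 85 bp between the primers. Their sites must not overlap.

Next, prepare 10 µL reactions in GXL buffer with 200 µM dNTPs, 0.25 µM of each primer, 0.25 U enzyme and at most a few nanograms of template. Less than a picogram of plasmid can suffice. Include a clonal sample and an outward-primer control.

Start with 30 seconds at 98°C, then repeat 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes for 30 cycles. Two bands on a 0.7% agarose gel are normal. Purify the long one, varying the input and increasing extension time if the yield is poor.

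After sequencing, assemble de novo, trim the terminal primers and close the circle at its duplicated ends. For each primer site, use only reads reaching beyond that primer's 5′ end, which identifies the internal copy.

Finally, align the reads to the assembly and examine sharp depth changes outside the overlap for deletions. Let the clonal sample set the variant cutoff. With bases above Q30, background below 0.3% supports a cutoff of 0.5%.

Mismatch recovery under the primers is expected but unproven, and the short product could introduce oligo sequence internally, so recheck mixed calls there with another pair. Validate any other polymerase or spacing on a known plasmid. Tandem repeats also yield the long band, so it cannot establish circularity, although a single linear or integrated copy will not produce it.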